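A Pseudomonas mutant that indole fails to protect from an antibiotic is easily read as lacking an essential defence gene. Often, however, only the parent strain's indole dose has been tried, and more or less can restore protection.

Fly strains can likewise seem short-lived in sealed microplates renewed weekly, probably because some cope badly with water droplets. More frequent transfers improve their survival. In each case, a uniform procedure imposes unequal handicaps.

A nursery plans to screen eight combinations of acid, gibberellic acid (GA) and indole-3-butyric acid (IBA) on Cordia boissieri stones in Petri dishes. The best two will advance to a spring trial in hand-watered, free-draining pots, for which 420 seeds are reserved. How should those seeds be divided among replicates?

The allocation depends on the shortlist, and here the dish, like the fixed dose or weekly plate, penalizes candidates that it suits poorly. In this species it promotes GA alone, which barely helps in soil, and demotes the three-step treatment, which succeeds there. Leaching in pots and mold in dishes may be responsible. No amount of replication recovers a treatment already eliminated.

Rather than adjusting the dish, as one would the dose, let the pots decide, retaining even the steps that looked harmful. Make six groups of 70: untreated, acid, GA, IBA, acid plus GA, and all three. Spread each across the bench, count for at least two months, and analyze live seedlings per seed sown with a binomial model.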